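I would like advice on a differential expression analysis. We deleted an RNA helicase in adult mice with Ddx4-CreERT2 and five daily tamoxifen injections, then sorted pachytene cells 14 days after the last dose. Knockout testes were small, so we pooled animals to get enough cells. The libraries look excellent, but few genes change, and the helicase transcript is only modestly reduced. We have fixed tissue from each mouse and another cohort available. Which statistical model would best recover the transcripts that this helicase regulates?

Your knockout testes were short of cells, yet the pachytene cells you recovered still express the helicase. That combination suggests you sorted mostly cells that escaped deletion. Spermatocytes can lose a protein within days without dividing. If they then die while deficient precursors arrest, the negative fraction peaks early and declines. No model can recover expression from cells that were gone before the sort, so settle the collection date first.

1. Stain your fixed tissue for the helicase. Sparse, mostly positive pachytene cells alongside negative zygotene cells would support this explanation.
2. Use part of the new cohort to sample days 0, 2, 4, 6 and 8 after the final dose, with tamoxifen-treated controls. Favor days 0, 2 and 4 if numbers are tight.
3. Stage sections with peanut agglutinin, identify mid-to-late pachytene cells with SYCP3 and H1t, and count them per tubule. Add TUNEL to locate any death. Spreads yield only proportions, and whole-testis blots mix depletion with cell loss.
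4. Score the helicase-negative fraction in zygotene and pachytene separately. Suspect selection if pachytene counts and their negative fraction fall together while zygotene stays negative.
5. Calculate usable yield as target cells per tubule times their negative fraction. Take the first day with mostly negative targets and nearly normal counts, even if some positive cells remain.
6. Repeat the sort on that day, reserving tissue to verify depletion in each mouse. Then run your usual expression model.
7. Work out when the sorted cells lost the helicase. Pachytene lasts about a week, so late pachytene cells on day 2 left zygotene before dosing ended. If day 0 zygotene cells retain helicase and have normal RPA2 foci, the defects probably arose within pachytene.

The window may lie near day 2, although that estimate has been little tested across genes. Sample later if your counts stay steady and depletion keeps rising.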